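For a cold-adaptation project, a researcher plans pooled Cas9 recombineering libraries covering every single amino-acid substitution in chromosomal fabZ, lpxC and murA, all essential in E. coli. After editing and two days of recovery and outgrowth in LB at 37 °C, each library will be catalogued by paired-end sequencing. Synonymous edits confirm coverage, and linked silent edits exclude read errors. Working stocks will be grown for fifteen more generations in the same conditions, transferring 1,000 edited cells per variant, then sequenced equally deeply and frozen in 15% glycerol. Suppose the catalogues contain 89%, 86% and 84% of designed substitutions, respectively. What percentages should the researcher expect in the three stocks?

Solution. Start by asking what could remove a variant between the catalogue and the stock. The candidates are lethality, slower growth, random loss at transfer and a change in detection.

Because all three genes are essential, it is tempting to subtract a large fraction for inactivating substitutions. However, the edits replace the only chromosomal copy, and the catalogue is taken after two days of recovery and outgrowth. Many lethal variants will thus be gone, but can we assume that all are? Inherited enzyme can support some divisions, and an arrested cell still yields reads. Nothing makes that delay equal for three different enzymes. Continued growth will remove whatever lingers, along with very slow growers.

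Logic gives the direction but not the size. It took experiments, on only a few such libraries, to find that losses after two days remain appreciable and differ between genes.

I would expect all three stocks to be lower than their catalogues, plausibly by several points or more, with a real risk that the ranking changes. Tolerance is better called after the fifteen generations, with a sample at ten to check that every library has levelled off, and further passaging if one has not.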